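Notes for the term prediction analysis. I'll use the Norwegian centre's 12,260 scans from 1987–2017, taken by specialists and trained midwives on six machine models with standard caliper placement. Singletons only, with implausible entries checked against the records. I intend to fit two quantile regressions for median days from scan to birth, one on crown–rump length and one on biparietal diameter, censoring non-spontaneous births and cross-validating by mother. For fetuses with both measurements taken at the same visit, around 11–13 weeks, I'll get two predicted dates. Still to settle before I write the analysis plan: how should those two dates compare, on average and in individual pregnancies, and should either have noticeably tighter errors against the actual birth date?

Both regressions are calibrated to the same outcome in the same population, so neither should run systematically early or late. At 11–13 weeks, both measurements track age closely. Crown–rump length grows faster but varies with fetal flexion, while biparietal diameter grows more slowly but has firm landmarks. Each should carry roughly two to three days of dating uncertainty, some of it shared.

Thirty years and six machines could matter, because beam width can shift a diameter slightly. However, a few tenths of a millimetre at roughly 0.4 mm of growth per day amounts to about a day or less, and the pooled fit absorbs the average shift. That is too small to alter the comparison.

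Most prediction error will come from natural variation in when labour starts, with a standard deviation of roughly nine days or more, which is identical for both predictions in a given pregnancy. Combining nine days in quadrature with dating errors of two or three days gives about 9.2 or 9.5 days. Even a real advantage in dating would therefore barely show.

For the plan, I expect the two dates to agree on average to within about a day. In individual pregnancies they should usually differ by no more than two or three days, occasionally approaching a week. Neither should have noticeably tighter errors against the actual birth date, with roughly 60% of spontaneous births falling within a week of either prediction.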